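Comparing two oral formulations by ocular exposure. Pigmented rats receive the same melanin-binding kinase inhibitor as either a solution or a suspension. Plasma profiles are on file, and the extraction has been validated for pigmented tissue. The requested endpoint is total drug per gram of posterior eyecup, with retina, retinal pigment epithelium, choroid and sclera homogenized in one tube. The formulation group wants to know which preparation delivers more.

Fresh dissection is standard, although it can leave drug-laden pigment on the retina and exaggerate a separate retinal measurement. Brief formalin fixation helps in that situation. Here all the layers share one tube, so transfer between them changes nothing.

1. Dissect the eye fresh, because no posterior layers need separating.
2. Remove the anterior tissues, lens and vitreous, including ciliary remnants, which would contribute extra drug.
3. Weigh, homogenize and extract the entire cup, so all its pigment is represented.
4. Compare formulations at matching times, labelling the results as posterior eyecup concentrations.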